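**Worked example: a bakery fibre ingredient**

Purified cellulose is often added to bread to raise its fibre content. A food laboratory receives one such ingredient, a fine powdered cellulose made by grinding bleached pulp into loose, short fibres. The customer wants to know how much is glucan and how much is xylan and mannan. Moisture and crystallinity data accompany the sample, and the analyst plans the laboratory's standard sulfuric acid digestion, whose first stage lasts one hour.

Begin by considering the physical form of the sample. A one-hour first stage is sometimes inadequate for microcrystalline grades made of large, dense agglomerates. Part of their cellulose escapes digestion, lowering the glucan result, and ball-milling followed by four hours in acid at room temperature is then a reasonable starting point. The present ingredient is a fine, loose powdered cellulose, which acid penetrates readily. The analyst should therefore proceed as planned.

**Digestion.** Dry the ingredient and weigh out triplicate samples of approximately 5 mg, noting each mass accurately. Work 50 µL of 72% (w/w) sulfuric acid into each until no dry fibres remain, and allow one hour at room temperature. Add 1.45 mL of water with care. Autoclave the tubes at 121 °C for one hour, together with known sugar solutions that will show how much of each sugar survives heating. Cool and centrifuge the tubes, note any sediment, and determine the monosaccharides in the supernatant.

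**Calculation.** The percentage of each polymer is given by

P = 100 × c × V × D × a ÷ (m × R).

Here c is the sugar concentration in mg/mL, V is the hydrolysate volume of 1.50 mL, D is the dilution factor before analysis, m is the dry mass in mg, and R is the fractional recovery of the corresponding standard. The factor a converts free sugar to its polymer form, taking the value 0.90 for glucan and mannan and 0.88 for xylan.

**Reporting.** State all three results on a dry-mass basis, along with their unadjusted sum, which should approach 100%. With a complete mass balance and no sediment, even a substantial xylan content can be accepted as a real property of the pulp. The standard digestion answers the customer's question.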